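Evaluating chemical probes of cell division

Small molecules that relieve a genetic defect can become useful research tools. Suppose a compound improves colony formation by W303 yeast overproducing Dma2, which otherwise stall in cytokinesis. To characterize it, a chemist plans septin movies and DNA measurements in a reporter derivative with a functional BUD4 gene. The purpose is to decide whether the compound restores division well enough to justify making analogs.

The reporter alone could make a useful compound look ineffective. Repairing W303's truncated BUD4 can limit rescue: activated Tem1 overcomes excess Dma2 for septin clearance and growth regardless of allele, but for cytometric division only with the truncation. Whether compounds behave likewise needs testing.

Compare vehicle and compound, with and without excess Dma2, in both repaired and truncated strains. Confirm the block in each. Then assess septin clearance, myosin constriction, return of the 1C DNA peak and colony growth as four distinct results, stating the compound's activity for each allele.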